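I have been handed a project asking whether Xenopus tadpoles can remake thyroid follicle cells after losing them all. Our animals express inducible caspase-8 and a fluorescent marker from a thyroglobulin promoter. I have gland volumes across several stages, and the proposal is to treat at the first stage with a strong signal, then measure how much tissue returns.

A quick experiment could credit progenitors with regrowth that really came from missed follicle cells. A bright gland may still be multiplying, with immature cells that express the caspase only after washout. I will therefore label untreated tadpoles with EdU for 48 hours at successive stages, look for a fall in division, and pilot ablation before and after it. I want almost no surviving or EdU-positive follicle cells 2–4 days after washout. Otherwise I will try starting later. This rule comes from zebrafish pancreas, so my pilots must establish whether it holds here.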